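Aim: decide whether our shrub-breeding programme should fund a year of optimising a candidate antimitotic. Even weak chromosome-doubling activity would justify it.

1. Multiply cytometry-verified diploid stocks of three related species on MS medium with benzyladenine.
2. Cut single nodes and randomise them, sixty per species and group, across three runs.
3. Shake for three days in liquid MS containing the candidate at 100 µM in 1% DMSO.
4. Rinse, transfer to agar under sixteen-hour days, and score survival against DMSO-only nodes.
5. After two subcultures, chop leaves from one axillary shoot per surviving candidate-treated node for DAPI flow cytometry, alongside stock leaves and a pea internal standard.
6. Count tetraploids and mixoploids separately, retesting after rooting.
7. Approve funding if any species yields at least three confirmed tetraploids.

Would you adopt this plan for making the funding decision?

Any tetraploid we count at the end must descend from a cell that doubled somewhere, so we should ask where that could happen. The candidate is one source, but multiplication on benzyladenine, wounding and further subculture can also yield doubled shoots. Verified diploid stocks and axillary growth make this less likely, without excluding rare doubled sectors or later events. Three plants out of sixty is only five percent, and we have no background rate to compare it with. The DMSO nodes could supply one, but they leave the experiment after survival scoring, and stock leaves have not had the same handling.

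Now we take a cell that the candidate really does double. It sits in a layered, multicellular bud among neighbours that mostly remain diploid, especially if the compound is weak. The resulting shoot will probably be mixoploid. We record that shoot, but the funding rule gives it no credit. We could therefore reject exactly the weak activity we want, or approve a compound for doubling it did not cause.

At the cytometer, ordinary G2 nuclei and endoreduplicated cells can resemble a tetraploid population. The pea standard fixes peak position, while stock leaves and retesting after rooting help distinguish stable doubling, so the measurement itself seems adequate. Sampling one shoot after two subcultures loses some sectors, but keeps nodes independent and favours changes that persist. A single dose could miss the optimum, though three days at 100 µM across three species is a reasonable first screen, and survival scoring will expose excessive toxicity.

I would adopt the plan with two changes. First, carry the DMSO nodes through identical subculture, cytometry and retesting. Second, replace the three-tetraploid threshold with a convincing excess of confirmed tetraploids plus mixoploids over those controls, as a proportion of shoots tested. I am fairly confident that the present rule risks a wrong funding decision, although we cannot know how much spontaneous doubling matters in these shrubs until we measure it.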